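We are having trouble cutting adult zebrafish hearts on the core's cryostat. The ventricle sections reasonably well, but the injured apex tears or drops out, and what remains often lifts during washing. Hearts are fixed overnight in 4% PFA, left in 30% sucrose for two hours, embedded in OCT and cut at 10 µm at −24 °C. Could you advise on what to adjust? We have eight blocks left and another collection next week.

My best bet is incomplete cryoprotection, since the soft clot cuts differently from muscle. Next week, leave hearts in 30% sucrose overnight at 4 °C, then give them an hour in 1:1 sucrose and OCT and 30 minutes in pure OCT before freezing.

Your cryostat is also probably too cold. Equilibrate one existing block at −18 to −20 °C for 30 minutes and cut at 12 to 14 µm with a fresh blade, apex meeting it last. If tearing stops, temperature or blade was contributing. A gap around the apex suggests poor OCT contact.

For lifting, use Superfrost Plus slides, dry for one to two hours and wash flat.

If the apex still drops out, try tape transfer, or thaw one block, repeat the sucrose overnight and re-embed before risking the others.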